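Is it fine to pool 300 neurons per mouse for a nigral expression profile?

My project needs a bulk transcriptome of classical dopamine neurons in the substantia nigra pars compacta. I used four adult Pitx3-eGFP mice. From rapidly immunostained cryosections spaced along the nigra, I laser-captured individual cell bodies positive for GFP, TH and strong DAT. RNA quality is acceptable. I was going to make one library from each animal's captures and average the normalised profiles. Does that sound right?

The usual approach is to pool all the green cells, and its weakness appears when those cells come from dissociated adult Pitx3-eGFP midbrain. The reporter includes neurons with little DAT, around half of which are not dopaminergic. They seem to withstand isolation better than classical dopamine neurons and can end up outnumbering them in the tube. Anyone working that way needs another identity marker and must compare the sorted mixture with intact tissue.

You cut your cells directly from sections, so none had to survive dissociation or sorting to be included. You also saw TH and strong DAT in each one before collecting it. The Dat-low population was therefore neither selected nor enriched, and your pooling plan is sound.

Make the four libraries together, using a low-input protocol suited to your RNA quality. Check library complexity and agreement between animals, normalise for library size, and report the mean and spread across mice. As with any laser capture, expect some RNA from adjoining glia and processes. Label the result as a profile of TH-positive, DAT-high nigral cell bodies.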